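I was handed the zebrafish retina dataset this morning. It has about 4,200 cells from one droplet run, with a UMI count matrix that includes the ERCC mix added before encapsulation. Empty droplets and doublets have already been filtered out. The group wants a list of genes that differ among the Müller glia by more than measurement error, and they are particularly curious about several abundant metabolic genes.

Everything depends on what I call measurement error. My reflex is to fit variance = μ + φμ² to the ERCCs, with μ the mean count. But even when droplets contain identical RNA, spike-ins can be far noisier than endogenous genes, which are nearly Poisson once droplet totals are accounted for. Borrowing a false φ of 0.1 would double my baseline at ten UMIs per cell and could bury those metabolic genes.

Could I fit the fish genes instead? That would absorb the biology I want, and raw counts would also bring in depth variation. I should calculate the baseline directly.

1. I will drop the ERCC rows first, then sum the remaining counts to get N_i for each of the n glia.
2. For each gene, I will turn its counts k_i into unlogged fractions, X_i = k_i/N_i.
3. Its pooled mean is M = Σk_i/ΣN_i.
4. Its depth-weighted variance is V = ΣN_i(X_i − M)²/(n − 1).
5. Poisson sampling predicts V = M, so my score is V/M, with no dispersion or zero inflation to fit.
6. I will repeatedly simulate counts from Poisson(N_i × M), rescore them, and choose a cutoff giving a 5% false discovery rate.

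On a log-log plot of V against M, faint genes should hug the identity line. If abundant genes or ERCCs rise above it, I will leave the line where it is. A small technical excess may remain, so I want the metabolic candidates to clear roughly 1 + 0.01μ too, especially any above about 0.1% of all counts. I will report effect sizes and mention that uneven lysis could contribute.

The evidence comes from few controls, and other labs' results are mixed. Before circulating the list, I should check that a uniform RNA solution follows the line on our instrument.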